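When a procedure sets aside more from some samples than from others, what remains gives a distorted comparison. Spinning debris out of ground worms also removes membrane-bound protein. A mutant with more of its protein on membranes then seems deficient, and repeating the experiment simply repeats the error.

Deleting corrupted frames from brain scans raises a related statistical problem. Some participants lose far more than others, which can affect their estimated brain connectivity. A motion score calculated from the retained frames misses this, so the losses need checking separately.

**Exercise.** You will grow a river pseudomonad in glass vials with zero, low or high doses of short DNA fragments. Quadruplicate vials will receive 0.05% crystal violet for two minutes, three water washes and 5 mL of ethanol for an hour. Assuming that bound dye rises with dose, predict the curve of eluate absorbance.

**Solution.** Only part of each sample reaches the instrument, and if that share shrinks as the amount grows, a trend flattens. The drained vial is your pellet, while small error bars, like the motion score, say nothing about losses. Short DNA increases dye retention in some pseudomonad biofilms, so your curve may be too shallow, perhaps suggesting no response. Its exact shape cannot be predicted.

Since ethanol leaves different amounts behind in different treatments, recover that dye before interpreting the curve. Add 5 mL of 10% acetic acid to each drained vial, including the zero dose. After an hour, read at 570 nm against the acid, and plot both fractions against dose.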